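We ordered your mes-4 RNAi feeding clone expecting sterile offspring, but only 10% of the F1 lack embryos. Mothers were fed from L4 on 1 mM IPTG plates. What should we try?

The likeliest problem is that you're scoring offspring made before the knockdown took hold. A little maternal MES-4 is enough to support a germline, so the first eggs from mothers fed as L4s often grow up fertile. Move the mothers to fresh RNAi plates after 24 hours and again at 48, and score each batch separately. If sterility rises in the later batches, discard the first day's eggs in future, or start feeding the mothers as L1s.

Next is weak induction. Your 1 mM IPTG is standard, but use plates less than two weeks old. Grow a fresh colony for 6 to 8 hours in LB with 100 µg/mL ampicillin, concentrate it fivefold, and seed plates containing IPTG and 25 µg/mL carbenicillin. Induce overnight at room temperature. Leave tetracycline out of the feeding plates, since it can weaken the effect, and carry over as little OP50 as possible.

Temperature and strain also matter. Try N2 at 24 to 25 °C, where mes-4 knockdown is more likely to cause sterility. Alternatively, use RNAi-sensitive rrf-3 or eri-1 worms at 20 °C, as both become sterile on their own at 25 °C.

Finally, the culture could have a wrong or deleted insert. Sequence plasmid from two or three colonies and contact us if it doesn't match. If you've retransformed it, check that the host is HT115(DE3).

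I'd test L1 and L4 starts side by side, with empty vector and a positive control such as pos-1, which should give nearly all dead embryos. Weak pos-1 results implicate the plates or induction, while strong ones point to timing or the mes-4 clone. Score F1 a day or two into adulthood, looking for an empty uterus and a tiny germline.

If feeding stays weak, inject mes-4 dsRNA at 0.5 to 1 µg/µL, or use a balanced mes-4 mutant, whose first-generation homozygotes are fertile but produce sterile offspring.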